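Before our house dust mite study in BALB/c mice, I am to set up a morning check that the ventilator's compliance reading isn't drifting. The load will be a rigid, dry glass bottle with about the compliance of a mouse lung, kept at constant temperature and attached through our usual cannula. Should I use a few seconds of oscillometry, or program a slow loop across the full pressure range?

The quick option judges an object from small excursions around a set pressure, and that can miss a great deal. In mite-exposed mice it shows about a 3% compliance deficit, whereas a full-range maneuver from degassed lungs shows about 35%. The likely reason is that equal pressure doesn't ensure equal starting air volume, and prior inflations may also mask abnormalities.

For that to happen, though, the object needs an internal state that can vary, such as airspaces that close, flood or reopen. My bottle has none. Its volume is fixed by the glass, and its compliance comes from compressing the air inside, which is nearly linear over these pressures. A wider sweep has no hidden region to uncover.

I'll use oscillometry, keep the settings the same each morning, and compare each reading with the first day's.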